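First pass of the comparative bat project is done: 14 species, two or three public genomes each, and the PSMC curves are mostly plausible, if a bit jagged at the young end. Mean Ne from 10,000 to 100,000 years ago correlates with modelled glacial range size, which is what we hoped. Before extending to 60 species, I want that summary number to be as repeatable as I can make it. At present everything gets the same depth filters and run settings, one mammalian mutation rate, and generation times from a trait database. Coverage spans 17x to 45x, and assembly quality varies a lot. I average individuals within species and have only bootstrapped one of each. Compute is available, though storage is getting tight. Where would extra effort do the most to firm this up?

I would put the effort into removing coverage and assembly effects, then into the scaling assumptions. Both can bias whole species, whereas bootstrapping only measures sampling noise, which is usually smaller. In order:

1. Standardise the calls. Set depth limits per sample, roughly a third to twice its mean, with a floor of 10 reads. Downsample a few 45x genomes to 17x, since missed heterozygotes lower Ne and shift the curve younger. If the summary moves appreciably, bring everything to a common depth.

2. Mask consistently. Remove sex-linked scaffolds, repeats and poorly mappable regions, and compare minimum scaffold lengths of 100 kb and 1 Mb. Plot the summary against coverage and contig N50 to expose remaining bias.

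3. Stabilise the young end. Run every genome with -p "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", since splitting the first interval can remove a false recent peak in one genome and create one in another. For each, record and use the pattern that minimises extreme single-interval spikes, keeping the unsplit one if all are clean. Smoother is not necessarily correct, so check that the correlation also holds under a shared pattern. Merge noisy intervals with fewer than about ten inferred recombinations. Repeat with a 20,000 to 100,000 year window, because resolution near 10,000 years is weak.

4. Propagate scaling uncertainty. Mutation rate rescales both axes, and generation time changes which part of the curve falls in your window. Check that the database defines generation time consistently, then draw plausible values per species and recompute the correlation 1,000 times. This needs no new PSMC runs, so you can do it today.

5. Fix the summary before expanding. I would average log Ne on an even time grid, with a time-weighted harmonic mean as a check that is more sensitive to bottlenecks. Inspect disagreeing individuals for inbreeding or different origins before averaging.

6. Run 100 bootstraps per individual with its chosen pattern, and carry both that uncertainty and the variation between individuals into a phylogenetic regression, since related species are not independent.

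For storage, keep CRAMs with their exact references, masks, psmcfa files and PSMC outputs, and stream the intermediates. Freeze the pipeline, including the rule for choosing patterns, on these 14, so the other 46 provide a fresh test of the correlation.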